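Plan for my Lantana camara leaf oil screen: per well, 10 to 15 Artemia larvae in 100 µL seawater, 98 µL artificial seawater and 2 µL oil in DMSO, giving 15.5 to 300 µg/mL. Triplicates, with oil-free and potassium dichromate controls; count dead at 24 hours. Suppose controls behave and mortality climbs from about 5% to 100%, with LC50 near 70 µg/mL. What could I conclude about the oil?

Your oil starts in DMSO and is diluted 2 µL into 200 µL, so the stocks need to be 1.55 to 30 mg/mL and the larvae see 1% solvent. DMSO could contribute to deaths at several percent, but Artemia generally tolerate 1% for a day. With the same solvent in every dose, your roughly 5% mortality at the bottom of the range already argues against it, as would a healthy oil-free control containing 1% DMSO.

Once in seawater, the terpenes can form droplets, enter the plastic or evaporate, so the dissolved concentration will probably be below what you added and fall over 24 hours. That loss could be appreciable in such small wells, but it would make the oil look less potent and would not create the killing. Vapour reaching neighbouring wells is unlikely to matter much if controls on the same plate survive. It does mean that your LC50 is a nominal value for these conditions.

Could undissolved oil simply smother the larvae? At 70 µg/mL, each well holds only 14 µg, or roughly 0.016 µL. Even if it all floated, it would average about half a micrometre thick in a standard 96-well plate, which is a negligible oxygen barrier. An occasional larva might stick to a droplet, but uptake of lipophilic constituents is a much likelier explanation for a graded rise to complete mortality.

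You could conclude that this oil causes concentration-dependent acute lethality in Artemia, with a nominal 24-hour LC50 near 70 µg/mL. That is clearly active against the customary 1,000 µg/mL screening threshold and also falls below the stricter 100 µg/mL mark often used. It justifies chemical profiling, fractionation and testing in the cells or organisms you care about, although it does not itself identify the active constituent or establish anticancer activity, selectivity or toxicity to people.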